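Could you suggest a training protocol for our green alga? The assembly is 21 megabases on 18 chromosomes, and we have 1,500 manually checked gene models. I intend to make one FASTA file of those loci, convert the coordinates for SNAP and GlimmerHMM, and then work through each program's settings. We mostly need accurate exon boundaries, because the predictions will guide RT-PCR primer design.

Before touching the settings, find out how much flanking DNA each program should get. A single file looks sufficient because the exons never change, but going from 250 to 1,000 bases per side can take as much as ten points off SNAP's exon accuracy. That can undo a severalfold increase in training genes. GlimmerHMM tends to be indifferent or to benefit slightly. Flanks train the intergenic model, which may explain the effect, although the cause is untested.

1. Lock away all curated genes on one chromosome for final testing. Divide the others into training and tuning sets.
2. Export the training set three times, with 250, 500 and 1,000 bases on each side. Recalculate exon coordinates and verify that the gene lists are identical.
3. Train both programs on all three exports. Run the six models across the chromosomes that hold your tuning genes.
4. Evaluate only between each tuning gene's start and stop codons, since calls elsewhere may be real, uncurated genes. An exon is correct when both ends match. Sensitivity is correct exons over reference exons, and specificity is correct exons over predicted exons.
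5. Choose a length for each program by its exon scores, since your primers depend on those. Whole-gene scores can stay flat while exon scores fall.
6. Maintain two exports unless one length suits both. If you are forced to share, use the length preferred by the program that reacts more strongly, probably SNAP.
7. Resample the training genes and check that the same lengths win. Then score the reserved chromosome once. Redo the comparison whenever the training set grows, because the penalty can grow with it.

If you cannot run this, 250 bases is a reasonable start for SNAP in a compact genome. That advice rests on limited evidence, and your alga may prefer another value. Treat differences of a point or two as possible noise.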